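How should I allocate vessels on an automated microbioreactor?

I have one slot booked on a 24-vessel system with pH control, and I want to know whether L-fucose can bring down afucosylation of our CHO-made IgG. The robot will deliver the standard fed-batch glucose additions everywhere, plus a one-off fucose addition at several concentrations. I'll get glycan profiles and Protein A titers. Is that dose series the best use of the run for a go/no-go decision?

Give some of those vessels to fucose fed in place of glucose. A one-off addition over full glucose can look nearly inactive even when replacement works, so your series could produce a mistaken no-go. Replacement does work in pH-controlled bioreactors with some related CHO lines, but its advantage over boluses isn't established there, and experience differs from lab to lab. Let this run check it for your cells.

Replicate three kinds of vessel: glucose only, your one-off addition and replacement. For the last, program each sugar feed as fucose equal to a fraction f of the normal glucose amount, with glucose making up the rest. Use 66.6%, 33.3% and further halvings as space permits, on a stated mass or molar basis. Keep an eye on residual glucose, osmolality and viability.

Expect high fucose to cost about a fifth of your titer, and don't assume the top level shifts glycans most. Since fucose also lowers high mannose, subtract that from total afucosylation before normalizing to controls.

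Go with the one-off addition if it works, or else the lowest useful replacement at tolerable titer. Call no-go only if both fail.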